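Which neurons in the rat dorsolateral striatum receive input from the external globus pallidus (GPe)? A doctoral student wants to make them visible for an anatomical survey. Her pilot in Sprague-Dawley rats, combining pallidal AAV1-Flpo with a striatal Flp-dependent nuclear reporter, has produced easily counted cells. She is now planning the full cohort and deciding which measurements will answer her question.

AAV1 can reach striatal cells transsynaptically or retrogradely. The massive striatal projection to GPe suggests that retrograde labeling should dominate, yet this design appears to label mainly recipients. Other labs have had mixed outcomes, so check it in your animals.

The routes predict different distributions. GPe boutons are roughly five times denser in matrix than in striosomes, while GPe-projecting cells are equally dense in both. That difference dictates the experiment.

1. Inject AAV1-Flpo at 7 × 10^12 vg/mL into GPe, starting 1.3 mm behind bregma, 2.9 mm lateral and 5.4 mm below the cortical surface.
2. After a week, inject the striatal reporter 1.5 mm anterior, 3.8 mm lateral and 3.6 mm deep. Allow more than two weeks.
3. Give comparison rats 5% FluoroGold at the same GPe site at least four days before perfusion.
4. Label GPe axons separately. Confirm that boutons contain VGAT rather than VGluT1 or VGluT2, since motor cortical and thalamic axons also prefer matrix.
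5. Outline striosomes by mu-opioid receptor staining, pairing each with an equal adjacent matrix area within the reporter's spread.
6. Calculate matrix/(matrix + striosome) per animal, calling the viral fraction V and the FluoroGold fraction T.

The decisive comparison is whether V stays near T, suggesting retrograde transport, or shifts strongly toward the bouton pattern, supporting transsynaptic spread.

Now let r be the retrograde share of counted cells. Retrograde striosomal cells make up r(1 − T) of the total, which cannot exceed the entire striosomal share, 1 − V. Therefore r ≤ (1 − V)/(1 − T). With T near one half, this rough ceiling is twice the striosomal share.

The derivation assumes that retrograde AAV1 samples cells like FluoroGold and that the reporter works equally in both compartments. Check that a constitutive reporter with the same capsid labels striosomes.

Call the cells putative recipients. Proving individual connections requires optogenetic recording, using a cesium chloride internal solution because the synapses are probably distal. Repeat the comparison for any new pathway, provided its two routes predict different distributions.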